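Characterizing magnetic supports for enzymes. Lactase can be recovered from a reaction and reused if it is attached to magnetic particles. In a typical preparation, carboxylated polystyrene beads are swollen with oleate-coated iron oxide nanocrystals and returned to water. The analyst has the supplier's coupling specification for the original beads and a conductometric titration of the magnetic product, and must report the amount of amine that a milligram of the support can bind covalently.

Neither available number establishes this quantity. Oleate-coated nanocrystals might be expected to sink into the hydrophobic polymer, yet quantum dots with this coating concentrate at the surface, probably by binding its carboxyls. Usable sites can fall to about a third. Meanwhile, titration may rise, apparently because oleate supplies groups accessible only to protons. Whether iron oxide causes an equal loss is uncertain, so the essential step is to assay the magnetic beads themselves.

1. Prepare replicate portions of about 5 mg of magnetic beads, original beads and beads swollen in solvent alone. The last set separates solvent effects from nanocrystal effects.
2. Activate for one hour with excess EDC and sulfo-NHS in MES buffer, pH 5. Carry additional portions through without EDC to detect adsorbed reporter.
3. Exchange into phosphate buffer, pH 8, and incubate overnight with N-APPA, an amine carrying a pyridyl disulfide. Verify that a larger dose gives no further binding.
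4. Wash thoroughly to eliminate free reporter.
5. Add TCEP to about 4 mM and allow 45 minutes for cleavage. Each coupled reporter yields one molecule of 2-thiopyridone.
6. Sediment the beads, save the liquid, and add two subsequent washes to it. Record the total volume. Exclude all particles, since they scatter and absorb light.
7. Measure absorbance at 343 nm and subtract the blank.
8. Calculate capacity in nmol/mg as 10⁶AV/(εlm). Here A is corrected absorbance, V is total volume in mL, ε is 8,000 M⁻¹cm⁻¹, l is optical path in cm, and m is bead mass in mg.

Report the magnetic beads' mean and spread, together with the fraction of original capacity retained. Because the reporter uses the same chemistry as enzyme attachment, it counts relevant sites. Lactase is far larger and will reach fewer of them, so determine its dose in a separate experiment.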